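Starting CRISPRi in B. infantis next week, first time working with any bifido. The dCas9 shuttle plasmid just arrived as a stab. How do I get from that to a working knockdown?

Start by recovering the plasmid and getting your strain growing, and allow four to six weeks overall.

1. Streak the stab on LB with the datasheet's antibiotic at 30°C. Freeze a stock, miniprep and sequence the whole plasmid.
2. Grow B. infantis anaerobically at 37°C in prereduced MRS with 0.05% cysteine, and find the antibiotic concentration that stops growth.
3. Clone three guides matching the promoter or pairing with the nontemplate strand early in the gene, plus a nontargeting control. Check which PAM your dCas9 needs. Prepare the verified constructs from dam⁻/dcm⁻ E. coli, since some bifidobacteria cut methylated DNA.
4. Harvest 50 ml at OD600 0.4 to 0.6, wash twice in cold 0.5 M sucrose with 1 mM ammonium citrate (pH 6), and resuspend in 250 µl.
5. Pulse 50 µl with 1 µg of DNA at 2.5 kV, 25 µF and 200 Ω in a 2 mm cuvette.
6. Recover anaerobically for three hours, plate selectively, and wait three to five days. Restreak and confirm by PCR.
7. Induce if required, then compare transcript levels with the nontargeting control by RT-qPCR. Downstream genes in an operon may also be silenced.

Transformation is the usual sticking point, so practice with the empty plasmid while cloning guides, alongside a small shuttle vector and a no-DNA control. If neither plasmid works, suspect restriction and try methylation matched to your exact strain, or another recipient. Plasmid from a different bifidobacterium, even another B. infantis, can do worse than unmethylated DNA, so compare the two before relying on it.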